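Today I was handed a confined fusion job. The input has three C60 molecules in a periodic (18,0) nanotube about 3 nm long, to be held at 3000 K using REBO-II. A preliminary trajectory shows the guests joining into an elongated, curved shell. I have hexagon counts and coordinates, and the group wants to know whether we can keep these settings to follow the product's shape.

Curved shells arise when carbon has nothing to cap its edges and eliminates dangling bonds by closing up. With hydrocarbon guests meant to form ribbons, that would make me suspect that C–H bonds had been weakened too far. But C60 contains no hydrogen. There is none to block fusion or to lose from the edges, and changing C–H parameters would do nothing. Merging toward an inner tube is ordinary behavior for heated, confined fullerenes. I will keep standard REBO-II, run several starting arrangements, minimize the products and report their rings and shapes.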